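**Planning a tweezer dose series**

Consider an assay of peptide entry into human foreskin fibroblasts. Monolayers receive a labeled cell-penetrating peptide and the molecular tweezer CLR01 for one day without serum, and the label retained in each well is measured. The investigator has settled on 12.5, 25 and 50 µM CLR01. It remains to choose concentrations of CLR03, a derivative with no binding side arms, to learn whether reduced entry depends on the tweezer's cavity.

A negative control has its own toxicity profile. In such cultures, CLR01 viability should stay flat across this series, while CLR03 viability may decline beyond 16.7 µM. Copying every dose can therefore disguise inhibition: the CLR01-to-CLR03 signal ratio approximates r/v, with r the fraction of signal left by CLR01 and v the fraction of cells left by CLR03.

Begin by measuring MTT activity and nuclear counts for both compounds under assay conditions, including several concentrations from 15 to 50 µM. This matters because the threshold comes from sparse data in one cell type. Assign separate ceilings by a predetermined standard, such as 90% of vehicle viability.

Next, pair the compounds within their shared range. Lacking a pilot, use 12.5 µM and add a 5 µM pair. Verify that control wells resemble vehicle in label and cell number, and lower the dose if both fall.

Finally, assess 25 and 50 µM CLR01 against vehicle while monitoring viability. Without a tolerated, equimolar control, these doses can demonstrate inhibition but cannot establish that it requires the cavity.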